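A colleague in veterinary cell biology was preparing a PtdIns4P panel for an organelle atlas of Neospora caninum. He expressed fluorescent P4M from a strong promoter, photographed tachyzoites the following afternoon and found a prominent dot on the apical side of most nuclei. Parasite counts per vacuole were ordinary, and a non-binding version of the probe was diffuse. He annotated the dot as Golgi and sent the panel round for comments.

The usual approach is to accept a plausible location, normal growth and a diffuse mutant, but a structure made by the probe would pass all three tests. In the related Toxoplasma, abundant P4M induces an apical cluster of small vesicles holding dense granule cargo. Neospora needs its own check, as follows.

1. Compare cargo first, since this decides the matter. Stain a dense granule protein in probe-free, P4M and non-binding K568A parasites. Using that channel alone, score granules as dispersed, clustered or absent in at least 50 vacuoles per group in each of three replicates. Excess clustering with P4M indicates an artefact.
2. Remap with a weak binder such as GOLPH3, avoiding tandem domains. If FAPP1 is also tried, image it live, because fixation disperses it.
3. Bin cells by total fluorescence, and keep bins whose granules match probe-free parasites. This applies to GOLPH3 too.
4. Co-stain cargo and a trans-Golgi marker, such as the SORTLR counterpart. An induced dot should follow the cargo and overlap the Golgi poorly.
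5. Record division stage, since the probe may move to the Golgi while clustered cargo remains.
6. Check for reduced secretion with fixed imaging settings, using a cargo that reaches the vacuole membrane, as GRA3 does. With I as mean intensity and A as area, secreted fraction = [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole].
7. Examine clusters by electron or super-resolution microscopy for vesicles smaller than control granules.
8. For a stable line, use an auxin degron if available, and select clones with the probe suppressed. Check whether clusters form on auxin withdrawal and clear on its return.

The atlas should show pools seen with undisturbed cargo, without claiming their relative sizes. Any cluster that depends on P4M should be captioned as probe-induced.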